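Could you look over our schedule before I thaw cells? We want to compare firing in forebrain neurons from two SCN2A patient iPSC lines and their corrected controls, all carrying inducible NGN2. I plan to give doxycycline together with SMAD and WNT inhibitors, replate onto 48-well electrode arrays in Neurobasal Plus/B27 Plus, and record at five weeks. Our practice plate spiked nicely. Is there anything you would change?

Yes, and the replating medium comes first. Neurons this young still read regional cues, and immediate Plus pushes them toward a posterior identity even after forebrain patterning. They spike anyway, so your practice plate cannot reassure you.

Also move patterning ahead of doxycycline, because concurrent SMAD and WNT inhibition adds little FOXG1. Give 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, one in E6 and five in N2B27. Wash, then induce with 2 µg/mL doxycycline for two days.

Replate in standard Neurobasal with B27 without vitamin A, your maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Refresh 70% two days later. On day five, apply 1 µg/mL mitomycin C for an hour, then replace fully with retinoid-free medium containing 100 nM RO4929097. Start Plus only on day seven.

Few lines have been tested, so check all four at two weeks for widespread FOXG1 and TBR1 with low HOXA1. Keep recording through week seven, since five weeks may precede the plateau.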